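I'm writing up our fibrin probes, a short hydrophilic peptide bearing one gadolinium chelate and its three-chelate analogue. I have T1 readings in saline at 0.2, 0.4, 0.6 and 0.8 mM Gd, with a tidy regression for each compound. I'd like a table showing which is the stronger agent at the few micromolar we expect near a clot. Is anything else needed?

Measure both probes from about 0.02 to 2.5 mM Gd, and calculate r1 = [1/T1 − 1/T1(saline)]/c at every concentration, using seconds and mM. Replicate the blank and the dilute samples. Tabulate a single relaxivity only if the values agree within error. Otherwise, show the curves and compare the lowest reliable values, multiplied by Gd ions per molecule.

Self-association can roughly double a peptide's r1 over that span, so a tidy, narrow regression may overstate dilute performance. Evidence for this is limited and indirect, which is why each compound needs checking.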